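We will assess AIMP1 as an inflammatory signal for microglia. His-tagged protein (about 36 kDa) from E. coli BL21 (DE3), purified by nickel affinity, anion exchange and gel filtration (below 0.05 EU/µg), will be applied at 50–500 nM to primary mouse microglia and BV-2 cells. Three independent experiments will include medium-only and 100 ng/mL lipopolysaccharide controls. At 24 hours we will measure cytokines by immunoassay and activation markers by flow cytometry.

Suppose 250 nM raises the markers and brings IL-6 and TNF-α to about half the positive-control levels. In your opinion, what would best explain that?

Because this protein comes from E. coli, I first want to know how much endotoxin goes in with it. At 36 kDa, 250 nM is 9 µg/mL, which brings less than 0.45 EU/mL. Using roughly 10 EU per nanogram, that is under about 45 pg/mL of lipopolysaccharide, over two thousand times less than the positive control.

That ratio is more reassuring than it should be, because 100 ng/mL is probably saturating. The fair comparison is with the dose giving half the maximal response, which I'd put roughly at several hundred picograms to a few nanograms per millilitre for primary microglia, and generally higher for BV-2 cells. The contaminant, even at its upper limit, is around tenfold or more below that. Sensitive primary cultures in serum might make a little cytokine, but half-maximal IL-6 and TNF-α with raised markers, particularly in BV-2 cells, would be a stretch.

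Could there be bacterial material that the endotoxin assay misses, such as lipoprotein or protein-masked lipopolysaccharide? The medium-only control wouldn't reveal it. However, it would probably have to reach around nanograms per millilitre in active form after three different separations, and nothing here points to that. It remains possible, but I wouldn't favour it.

Meanwhile, 250 nM is a reasonable concentration for a protein acting on a surface receptor, and extracellular AIMP1 is known to have cytokine-like activity on monocytes and macrophages. A similar effect on microglia requires nothing unusual.

I think the best explanation is that AIMP1 itself activates the microglia, with residual endotoxin contributing little. Loss of activity after protease digestion, with a lipopolysaccharide control surviving the same treatment, would strengthen the attribution, but I would read the result as a real pro-inflammatory effect of the protein.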